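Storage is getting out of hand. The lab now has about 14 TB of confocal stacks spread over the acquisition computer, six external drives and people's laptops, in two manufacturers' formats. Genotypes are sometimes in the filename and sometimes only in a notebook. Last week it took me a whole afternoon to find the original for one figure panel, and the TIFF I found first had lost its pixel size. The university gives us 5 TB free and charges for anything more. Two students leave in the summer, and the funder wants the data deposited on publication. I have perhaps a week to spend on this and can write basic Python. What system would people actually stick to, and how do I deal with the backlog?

I'd use one master store, with a folder per experiment (date_initials_topic) holding untouched originals and a short sheet linking files to genotypes. Pay for about 15 TB more of backed-up university storage. If that's unaffordable, use a NAS with an off-site backup.

Automate nightly copying from the microscope. Keep native formats, which preserve pixel size, and record each figure panel's source file.

Spend two days copying everything into read-only folders by source drive, then one using Python to list paths and checksums and flag duplicates. Wipe nothing until the backup is verified.

Spend the remainder annotating the leaving students' data with them, then anything heading for publication. Leave the rest searchable but unsorted. Have each student prepare a deposit for the free BioImage Archive before they go.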